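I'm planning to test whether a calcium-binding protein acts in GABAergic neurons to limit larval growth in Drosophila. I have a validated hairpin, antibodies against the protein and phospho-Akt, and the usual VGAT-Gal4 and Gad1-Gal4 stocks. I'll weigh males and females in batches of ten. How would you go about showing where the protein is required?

Start with the gap between the cells a tool is named for and the cells it hits. Any unnoticed population in that gap lends its function to your intended target. In allergic mouse lung, a "neutrophil" antibody can also reduce eosinophils, probably because they bear the same surface protein, so neutrophils can appear more important than they are.

Your drivers could likewise produce heavy larvae and persuade you of a GABAergic brake on growth that lies elsewhere.

Their larval patterns are different, and each coincides only partly with GABA. VGAT-Gal4, but not Gad1-Gal4, is active in the growth-controlling insulin-producing cells (IPCs), so equal weight gains needn't share a source.

Map both with GABA and Ilp2 staining, and run Ilp2-Gal4 alongside them, even if phospho-Akt stays normal. Next, compare VGAT-Gal4 knockdown with matched controls, both with and without Ilp2-LexA plus LexAop-Gal80. Use your antibody to confirm that IPCs regain the protein. If the excess weight disappears, IPCs are implicated, and if it shrinks, suspect several sites. If it persists, you'll still need a GABA-validated intersectional driver before calling the requirement GABAergic.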